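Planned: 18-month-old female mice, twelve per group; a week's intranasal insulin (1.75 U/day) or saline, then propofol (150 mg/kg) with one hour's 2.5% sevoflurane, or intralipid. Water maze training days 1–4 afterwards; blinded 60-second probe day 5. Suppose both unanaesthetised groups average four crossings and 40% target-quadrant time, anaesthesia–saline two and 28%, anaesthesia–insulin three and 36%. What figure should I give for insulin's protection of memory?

Protection is best expressed against the deficit that anaesthesia produces. With saline, target-quadrant time falls from 40% to 28%, a loss of 12 percentage points. With insulin it falls by four, so eight of the 12 points are preserved. Crossings fall by two with saline and one with insulin, so half that deficit is prevented.

One concern is that insulin might improve performance generally, without countering anaesthesia. That would require a comparable benefit in unanaesthetised mice, and none appears. A ceiling could conceal one, but 40% leaves room for improvement, making this an unlikely explanation.

Another is that old mice might swim slowly after anaesthesia, reducing crossings despite intact memory. However, explaining the result this way would require a substantial motor deficit five days later, well after the drugs have cleared. Quadrant time is also much less sensitive to speed, and it shows the same pattern, with the anaesthesia–saline group close to the 25% expected by chance. Swim speeds from the existing tracks can confirm this.

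Finally, because anaesthesia precedes training, a poor probe score could reflect weaker learning as well as weaker retention. This affects the wording but leaves the size of the benefit unchanged, and the training curves will help show where the deficit arose.

The figure to give is that insulin prevented about two-thirds of the anaesthesia-associated deficit in spatial learning and memory, measured by target-quadrant time (36% versus 28%, against 40% in controls). The 50% protection in crossings should accompany it as a coarser supporting measure, without averaging the two. The eight-point insulin-by-anaesthesia interaction should be reported with its confidence interval, since these means alone do not establish significance and the proportion protected will be imprecise with twelve mice per group.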